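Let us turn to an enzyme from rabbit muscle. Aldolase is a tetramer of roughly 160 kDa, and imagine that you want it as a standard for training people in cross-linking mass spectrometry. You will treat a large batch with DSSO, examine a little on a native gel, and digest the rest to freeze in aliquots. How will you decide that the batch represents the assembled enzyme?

Most of you would discard the batch on seeing bands below the tetramer. Before discarding anything, run size-exclusion chromatography, or SEC.

The reason comes from human alpha-2-macroglobulin. Treat its native form with DSSO and it partly splits into dimers on pore-limited native gels, yet it elutes from SEC as a tetramer. It is mostly assembled in solution. Whether electrophoresis creates those dimers or some are free already is unresolved. We also can't assume that aldolase behaves the same way, so treat this as a possibility to check.

Start by dividing your enzyme. One portion receives DSSO, and the other receives only the solvent. For macroglobulin, workable conditions are 0.42 µM protein and 420 µM DSSO for one hour at room temperature, followed by a 50 mM Tris-HCl quench. Aldolase may need a different dose.

Next, pick a resin that resolves your complex from species of half and twice its mass, here about 80 and 320 kDa. Equilibrate it in a suitable buffer, such as 20 mM HEPES-NaOH, 150 mM NaCl, pH 7.4. Run both portions at matched concentrations, because dilution alone can dissociate an oligomer.

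Now read the control first. If it has come apart, you cannot judge the cross-linking until you fix the preparation or the column conditions. If it is intact and the treated tetramer is mostly gone, try less DSSO, and reject a batch that leaves too little to use. If both elute at the tetramer position, collect the treated peak and leave the shoulders behind. Where you see tails or extra peaks, keep only well-resolved intact fractions. Take larger species seriously, since they may be tetramers linked together.

You have now learned whether intact enzyme is recoverable, although you haven't explained the gel. If there is enough of it, digest it and freeze your standard, even if the smaller bands persist.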